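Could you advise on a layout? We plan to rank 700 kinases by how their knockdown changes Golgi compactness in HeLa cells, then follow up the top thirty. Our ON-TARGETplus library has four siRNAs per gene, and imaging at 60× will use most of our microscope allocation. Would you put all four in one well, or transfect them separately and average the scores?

You want a single number per target, yet one of your options pays to resolve four components of it. That expense is usually defended as cancelling each reagent's private errors. Those errors matter, since they return in every repeat, but mixing probably softens them too: each reagent is diluted, while all contribute to the intended effect.

For you, the private errors are Golgi changes caused by silencing unintended transcripts. Separate wells in duplicate come to 5,600, against 1,400 for pools. You might exhaust your allocation on a list that is no more dependable, and leave its false hits untested.

For HeLa cell number and infection, a pool can rank genes at least as reproducibly as the average of its four singles. Some labs favour singles, however, and Golgi shape is a different readout. Try a subset in both formats, equally replicated, and see which correlates better with averaged siRNAs from a second vendor. Bootstrap over genes, and choose singles only if their lead is clear.

Otherwise, mix the four equally at 20 nM total and run two independent replicates. Convert to robust z scores within each plate and average the pair. A pool can give the same off-target hit twice, so use the remaining microscope time on fresh sequences, in separate wells, against your top thirty.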